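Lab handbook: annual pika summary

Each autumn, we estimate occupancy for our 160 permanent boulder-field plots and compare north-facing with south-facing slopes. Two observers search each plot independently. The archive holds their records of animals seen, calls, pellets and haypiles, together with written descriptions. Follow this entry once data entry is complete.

1. Keep signs in separate binary columns, because their error rates differ.

2. Mark confident sightings, fresh mucus-bound pellets, and fresh pellets accompanying fresh hay as unambiguous, because they show current residence.

3. Mark remaining detections ambiguous, because pellets and hay can look deceptively fresh and calls carry across boundaries.

4. Fit P(sign s recorded) = z·p_s + (1−z)·f_s, with occupancy state z and sign-specific true and false detection probabilities p and f. Omitting f tends to overstate occupancy.

5. Hold f at zero for unambiguous observations, because confirmed plots make both rates estimable.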